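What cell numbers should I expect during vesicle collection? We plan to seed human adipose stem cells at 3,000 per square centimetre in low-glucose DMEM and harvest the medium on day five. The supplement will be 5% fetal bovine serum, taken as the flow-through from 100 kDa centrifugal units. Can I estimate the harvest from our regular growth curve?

Best answer: Your curve describes cells fed a complete supplement, and you'll be feeding them only the fraction that fits through very small pores. Pores can't tell an impurity from a nutrient. Whenever both are held back, the product gets cleaner and less nourishing together.

Your units will trap nearly all the bovine particles, but also close to 90% of the protein and a good deal of growth factor activity. Expect to risk falling short of your curve, with fewer vesicles per flask, though I can't say by how much. A live/dead stain may look perfectly fine, which could send you hunting for losses in your vesicle isolation.

Serum filtered at 100 kDa can be too depleted for normal stem cell growth, sometimes even at 10%, where experience varies between labs. Precipitation with PEG gives comparable particle removal with about fourfold more protein left. Stir 12.5 mL of sterile 50% w/v PEG 6000 into 50 mL of serum and refrigerate at 4°C overnight. Spin at 1,500 × g for half an hour, keep the supernatant, sterile-filter it and use it at 5%. This can support five days of adipose stem cell growth, but the evidence is from one lab, so run a fresh curve beside untreated serum and plan your harvest from that.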